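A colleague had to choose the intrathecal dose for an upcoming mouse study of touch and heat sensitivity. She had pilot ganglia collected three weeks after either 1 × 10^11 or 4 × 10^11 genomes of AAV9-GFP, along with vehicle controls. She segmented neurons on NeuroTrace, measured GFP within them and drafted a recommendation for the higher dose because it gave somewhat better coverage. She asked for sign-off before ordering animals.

Review: The dose choice should wait, because this count cannot show whether the higher dose harms the neurons whose function she will test. Heavy AAV9-GFP dosing can leave bright neurons unstained by NeuroTrace, and satellite cell nodules can replace others. Both drop out of her analysis, so coverage and injury could each be greater than she thinks.

Damage matters most to this decision. She should have adjacent H&E sections from all groups ranked blind, from lesion-free, through excess mononuclear cells, to nodules replacing neurons. She should also compare neurons per section, and the shares below and above about 22 µm, with vehicle. Similar values would argue against extensive loss, though only stereology measures it.

Next, she should examine unsaturated GFP images for nucleated neurons outside her masks, keeping one vehicle-derived threshold. Each mouse's coverage becomes 100 × (original positives + recovered positives)/(original neurons + recovered positives). This adjustment is unvalidated and may be slight, so both figures belong in the report.

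If the higher dose produces lesions, its coverage describes survivors, and injury could confound the behavioral tests. If the ganglia are healthy and almost nothing is recovered, her recommendation stands.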